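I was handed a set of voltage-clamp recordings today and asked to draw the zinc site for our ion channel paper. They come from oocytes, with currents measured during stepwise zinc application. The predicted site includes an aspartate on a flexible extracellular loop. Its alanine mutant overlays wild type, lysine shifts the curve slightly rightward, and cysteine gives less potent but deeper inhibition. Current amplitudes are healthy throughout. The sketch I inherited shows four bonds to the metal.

What would justify that fourth bond? Removing the carboxylate did nothing, so inhibition does not need it. I am tempted to lean on the other two mutants, but lysine could act at long range and cysteine could make a contact of its own. Current is an activity readout, just as uptake is, and its IC50 is no binding constant.

I will leave the bond out for now. First I will inspect the loop in different channel states, list other possible ligands and request their alanine mutants. Those need recordings from submicromolar to millimolar zinc, beside wild type and a mutant missing an essential ligand to show background inhibition. I will report potency and depth separately. I also need to search for a zinc-bound structure and measure how far each candidate sits from the metal.

The site could simply tolerate losing this ligand, and other groups' results are mixed, so I need those checks on our own channel. Until then, my legend will say, "This side chain is unnecessary for inhibition, and its predicted contact is uncertain."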